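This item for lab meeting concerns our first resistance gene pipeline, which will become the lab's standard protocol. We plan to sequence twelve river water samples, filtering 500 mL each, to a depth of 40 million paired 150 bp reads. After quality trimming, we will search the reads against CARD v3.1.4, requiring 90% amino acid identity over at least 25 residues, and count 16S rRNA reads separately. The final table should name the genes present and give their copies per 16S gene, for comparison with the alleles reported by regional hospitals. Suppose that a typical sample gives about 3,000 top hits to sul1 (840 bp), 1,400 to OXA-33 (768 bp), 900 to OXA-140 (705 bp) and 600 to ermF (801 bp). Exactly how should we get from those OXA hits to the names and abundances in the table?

My first instinct is to divide each count by gene length and copy the name into the table. But does a top hit identify an allele? A read covers at most 150/3 = 50 residues, and 90% identity allows five mismatches, while OXA alleles can differ by one residue in the entire protein. Many reads will tie across relatives, leaving the software to pick a name.

Would greater depth or a stricter cutoff help? Neither separates references that are identical across the read. Paired mates add some linkage, but rarely span the gene in a mixed river population.

Could the database itself be steering the names? These references contain 768/3 = 256 and 705/3 = 235 codons, short for OXA proteins, which typically have about 260 to 280 residues. They may be partial entries that win ties or coverage-based rankings. I can't establish that from counts, but we risk reporting rare alleles when the river carries their common hospital relatives.

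Length correction gives 1,400/768 = 1.82 and 900/705 = 1.28 reads per base, but those figures omit reads assigned to sibling alleles. Pooling all OXA hits would overcorrect, merging distant families with different clinical meanings.

I would therefore cluster CARD's OXA proteins at about 90% identity over the shorter sequence, name each group for its established full-length representative, such as "OXA-1-like", and realign the reads to those representatives, counting each once. Copies per 16S gene would be (group reads/representative length in bp) divided by (16S reads/about 1,540 bp), treating mates identically in both counts. Hospital alleles would be collapsed into the same groups.

I am confident that these hits support only groups, and I expect familiar families to absorb both names. The table should say "allele unresolved" unless a complete, read-supported assembled gene matches an allele exactly.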